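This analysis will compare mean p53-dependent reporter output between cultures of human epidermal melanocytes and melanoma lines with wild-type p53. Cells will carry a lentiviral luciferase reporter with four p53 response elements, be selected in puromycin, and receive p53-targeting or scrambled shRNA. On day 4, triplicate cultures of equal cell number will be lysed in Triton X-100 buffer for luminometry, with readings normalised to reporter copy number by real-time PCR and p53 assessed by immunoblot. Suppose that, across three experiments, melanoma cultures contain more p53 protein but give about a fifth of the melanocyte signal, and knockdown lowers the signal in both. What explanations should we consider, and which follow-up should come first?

The reporter measures transcription driven by p53 response elements, whereas the immunoblot measures p53 protein, whether active or not. Equal cell numbers and copy-number normalisation account for differences in input and transduction, and the fall after knockdown shows that p53 contributes to the signal in both cell types.

Melanin can absorb luciferase light, so we should consider whether pigment could produce the difference. To do so, the melanoma lysates would have to be substantially darker than the melanocyte lysates. Cultured melanocytes are usually the more pigmented, and many melanoma lines are nearly colourless, so absorption would tend to understate the gap. Unless the melanoma pellets are visibly darker, pigment is not a credible explanation for a fivefold deficit.

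We will therefore read the result as showing that melanoma p53 retains some activity but drives much less reporter output per unit of protein. The leading explanation is restraint by MDM4 or MDM2, which bind its transactivation domain. MDM4 fits particularly well because it can inhibit p53 without itself degrading it. Loss of ARF could add to MDM2 activity. Other possibilities are cytoplasmic retention, altered phosphorylation or acetylation, inhibitory partners such as iASPP, and interfering p53 or p73 isoforms.

The first follow-up will be RT-qPCR for endogenous targets, including CDKN1A, MDM2 and PUMA, in the same scrambled and knockdown cultures. This is quick and establishes whether the deficit extends to natural promoters. If their p53-dependent expression is also low, we will blot for MDM2 and MDM4, examine p53 localisation, and test whether nutlin-3 or MDM4 knockdown restores output. Recovery towards melanocyte levels would point to reversible inhibition of otherwise competent p53. If the endogenous targets are expressed normally, we will instead investigate promoter selectivity or silencing of the integrated reporter.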